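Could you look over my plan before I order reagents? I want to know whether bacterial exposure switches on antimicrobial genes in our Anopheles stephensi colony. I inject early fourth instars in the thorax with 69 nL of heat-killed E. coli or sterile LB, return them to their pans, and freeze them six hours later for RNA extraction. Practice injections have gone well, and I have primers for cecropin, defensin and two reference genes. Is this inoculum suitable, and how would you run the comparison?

Your six-hour endpoint settles the choice of inoculum, because the animals will still be larvae when you freeze them. Heat-killed E. coli become a poor choice when a larval injection is meant to protect the adult. The benefit can then disappear, perhaps because the stimulus does not persist through metamorphosis, and I would suggest live cells with a bead comparison. You are measuring the immediate response to cell wall material, which dead cells still supply. Keep them, particularly as they cannot multiply and alter the dose.

1. Prepare an overnight culture, adjust it to a fixed density in fresh LB, and plate dilutions to record the cell count. Give it 10 minutes at 95°C, then check sterility on plain agar.
2. Divide larvae from one hatch randomly among killed bacteria, LB and an uninjected group. That third group shows how much the needle and broth contribute.
3. Alternate treatments as you inject, using separate needles, and note the times so that every pan gets six hours.
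4. Freeze living larvae in pools of about ten. Collect all treatments from at least three independent hatches.
5. Extract RNA, treat it with DNase, and reverse-transcribe equal amounts. Carry along controls without reverse transcriptase and without template.
6. Confirm that primer efficiencies are near 100% and that both reference genes are steady across treatments.
7. For each pool, subtract the mean reference Ct from the target Ct to obtain ΔCt. Subtract the matching LB value to obtain ΔΔCt, and calculate fold change as 2^(−ΔΔCt).
8. Run your statistics on ΔCt, with hatch as a block and technical replicates averaged.

If expression rises above the LB group, you can report that bacterial material induces these genes in larvae. Go ahead and place your order.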